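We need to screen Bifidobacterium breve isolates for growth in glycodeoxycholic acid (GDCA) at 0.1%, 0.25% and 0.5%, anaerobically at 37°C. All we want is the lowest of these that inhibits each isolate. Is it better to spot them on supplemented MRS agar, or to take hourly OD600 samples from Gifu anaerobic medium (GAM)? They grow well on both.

Best answer: Only one of those methods needs its medium to remain pourable. An additive that slowly sets a liquid undermines every sample taken afterwards, in no predictable direction. If GDCA did that to your broth, you could assign the wrong threshold or get none.

In lactobacillus work, GAM can gradually solidify at 0.1% GDCA, your lowest dose. A six-hour assay is possible at 0.05%, and the closely related taurodeoxycholic acid is usable at 0.1%, but neither answers your question. The effect is thinly documented and unexplained, so for bifidobacteria it remains a suspicion, which hourly pipetting of trial tubes with and without cells would settle.

I'd use agar. Pour your three concentrations plus a bile-free control, incubate anaerobically for five days, and record the lowest concentration that prevents growth.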